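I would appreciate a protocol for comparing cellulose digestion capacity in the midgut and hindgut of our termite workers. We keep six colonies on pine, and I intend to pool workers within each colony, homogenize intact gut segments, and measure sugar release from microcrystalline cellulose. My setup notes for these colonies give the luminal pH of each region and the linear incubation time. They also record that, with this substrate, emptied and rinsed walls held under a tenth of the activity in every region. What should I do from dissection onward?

Activity in a segment homogenate comes from two sources, the gut contents and the surrounding tissue. This distorts a comparison when one region keeps a much larger share in its wall, where enzymes probably cannot reach solid food. In that case, contents must be assayed separately. Your walls hold very little activity in any region, with the same colonies and substrate, so intact segments will rank the regions adequately. Go ahead as you intended.

1. Weigh each pool of workers, using enough animals to give readings well above the blanks. Take all regions from the same pool.
2. Separate the midgut, anterior hindgut, and posterior hindgut without spilling their contents. Collect each region in about 100 µL of cold buffer at its luminal pH.
3. Disrupt the segments by bead beating, keeping them cold. Centrifuge for 10 minutes at 20,000 × g and 4°C, then keep the supernatant and record its volume.
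4. Wash the pellet with protease inhibitor solution and treat it with mild lysis detergent on ice for 10 minutes. Clarify it and record this volume too. The second extraction recovers enzyme clinging to pine particles.
5. Incubate both extracts with cellulose at the appropriate pH for your established time. Include matching blanks and glucose standards.
6. Multiply the µmol of reducing sugar released per minute by extract volume over assayed volume, then divide by the pool's total body mass.
7. Sum the two extracts for each segment, and combine the hindgut segments while also reporting each one.
8. Compare midgut and hindgut within each colony, treating the six colonies as your replicates. Report the mean paired difference with a confidence interval.

Describe the outcome as cellulase capacity. How much pine each region actually digests also depends on how long food stays there, and this assay says nothing about lignin.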